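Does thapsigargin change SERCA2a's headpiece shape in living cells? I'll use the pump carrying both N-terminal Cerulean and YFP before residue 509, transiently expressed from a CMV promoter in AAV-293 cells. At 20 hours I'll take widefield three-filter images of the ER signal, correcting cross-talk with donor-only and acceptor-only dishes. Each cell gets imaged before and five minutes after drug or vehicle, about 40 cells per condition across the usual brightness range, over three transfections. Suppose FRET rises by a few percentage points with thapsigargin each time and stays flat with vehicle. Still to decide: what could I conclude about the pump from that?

My first thought is what the labels do besides reporting on their own pump. Cerulean marks the actuator domain and YFP the nucleotide-binding domain, but with CMV expression a donor could also transfer energy to a neighbouring pump, through crowding or dimerisation. That may add to the baseline. To explain the rise, though, thapsigargin would have to rearrange neighbours substantially within five minutes, when each cell's expression is essentially fixed. Every donor already has an acceptor tethered nearby, on domains that thapsigargin is known to hold in a compact arrangement, so movement within the pump is much likelier. I can also use the brightness range: a crowding effect should fade in dim cells. Coexpressing singly labelled pumps would test stable dimers, if I needed to exclude them formally.

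Next I wonder what else the drug does. It drains ER calcium and raises cytosolic calcium, which might slightly disturb pH around the tags. However, acidification would dim YFP and tend to lower apparent FRET, and a large pH shift is unlikely this quickly. Directly excited YFP would reveal one in my existing images. Solvent, liquid addition and repeated illumination are covered by the flat vehicle response.

I would conclude that thapsigargin changes SERCA2a's headpiece conformation in living cells, most likely bringing the actuator and nucleotide-binding domains closer on average, consistent with trapping an E2-like state. A reproducible few percentage points is a credible signal. I would not convert it into a distance, because tag orientation and the mixture of pump states also affect FRET.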